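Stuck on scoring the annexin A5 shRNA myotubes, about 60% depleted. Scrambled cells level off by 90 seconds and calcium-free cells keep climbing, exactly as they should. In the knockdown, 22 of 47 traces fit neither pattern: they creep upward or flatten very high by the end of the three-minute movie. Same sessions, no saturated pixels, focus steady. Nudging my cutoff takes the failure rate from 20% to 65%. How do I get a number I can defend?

Drop the cutoff and make cell loss an hour after wounding your primary measurement. Partial knockdown can leave short traces unclassifiable, probably because residual protein varies between cells.

Next session, photograph and number myotubes on gridded glass, wound as usual, and score each as attached or missing an hour later. Report missing over all wounded, aiming for 100 cells per condition across five differentiations. Give the difference from scrambled with a confidence interval, using differentiation means or a mixed model.

Detachment may not track failed repair in every culture, so check that unwounded neighbors stay attached in both groups, clearly failing traces predict loss, and remaining cells exclude propidium iodide. Otherwise, rely on late slope.

Report existing traces as repaired, unrepaired or undetermined (your 22), with boundaries set from your controls. Subtract background, normalize to the same session's scrambled mean plateau, and give the slope from 120 to 180 seconds and final fluorescence. Creeping traces suggest continued leakage, whereas high, flat traces suggest late sealing or larger wounds. Similar uptake in the first few seconds would favor late sealing. For a percentage "still taking up dye", count slopes above the scrambled 95th percentile and show neighboring cutoffs. Fix these rules now, apply them blind, and plot all cells.

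Record a separate subset for six to ten minutes to see whether the creepers plateau, adding propidium iodide at five minutes to check which remain open. If your vector has a separable fluorescent reporter, compare its brightness with slope and fate. Confirm any defect with a second shRNA or rescue.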